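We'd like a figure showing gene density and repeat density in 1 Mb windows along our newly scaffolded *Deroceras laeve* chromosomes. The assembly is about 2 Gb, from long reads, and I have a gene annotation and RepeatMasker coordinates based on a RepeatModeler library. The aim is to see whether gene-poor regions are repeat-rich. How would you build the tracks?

Complete the repeat coordinates with a standalone Tandem Repeats Finder (TRF) search before plotting anything. In this slug, your workflow labels almost nothing as satellite and leaves out most tandem sequence. TRF brings in over a quarter of the assembly on top, so your present file could make array-filled windows look repeat-poor.

1. Hardmask the interspersed repeats in a copy of the chromosomes. Substituting Ns preserves the coordinates.
2. Run TRF on it, keeping the maximum period and other settings for the legend.
3. Merge the overlapping calls, then form their union with all RepeatMasker intervals, including simple and low-complexity ones.
4. In each window, divide the bases covered by that union by the window length. Do the same for bases found only by TRF.
5. Count genes in the same windows.

Some added coverage may come from permissive calls, so title that track "Added by TRF". Draw it beneath the combined repeat track, and use the combined track to test the relationship with gene density.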